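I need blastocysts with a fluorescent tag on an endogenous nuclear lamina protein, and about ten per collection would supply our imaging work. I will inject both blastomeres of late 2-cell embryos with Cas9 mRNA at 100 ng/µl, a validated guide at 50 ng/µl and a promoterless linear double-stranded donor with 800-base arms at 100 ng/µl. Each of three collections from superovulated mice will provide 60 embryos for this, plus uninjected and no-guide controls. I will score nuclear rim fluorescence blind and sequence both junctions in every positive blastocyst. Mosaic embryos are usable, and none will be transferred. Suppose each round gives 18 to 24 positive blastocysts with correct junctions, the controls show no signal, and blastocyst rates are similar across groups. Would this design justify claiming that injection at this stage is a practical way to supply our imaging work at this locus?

Eighteen to 24 positives from 60 embryos is a yield of 30% to 40%, and even my worst round would supply nearly twice what the imaging needs. What matters is whether those positives are real, usable and likely to keep coming.

A linear donor can integrate at random, and even without a promoter it could occasionally be expressed from a nearby gene. That would rarely put fluorescence at the nuclear rim, and it would not give the correct sequence at both junctions. Blind scoring and dark controls also make autofluorescence or hopeful reading unlikely. Junction sequencing does not exclude every extra donor copy or an indel in the other allele, which would concern me if I were founding a line. These embryos will never be transferred, though, and I am claiming only a supply of blastocysts with a correctly localised endogenous tag. Mosaicism, which I expect after injecting two blastomeres, is already acceptable.

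The donor concentration deserves a thought, because 100 ng/µl is a substantial dose of linear double-stranded DNA, and such DNA can arrest early embryos. Here I have a direct test. Serious harm from the DNA or the injection would lower blastocyst rates relative to uninjected embryos, and the rates are similar. Reducing the dose would therefore risk my yield, and use more mice, to address toxicity that has not appeared.

Could I have been lucky three times? At a true rate of 30%, a collection of 60 gives 18 positives with a standard deviation of about 3.5, so chance alone would leave me short of ten only about once in a hundred collections. Embryo quality and injection will add variation, but three separate successful rounds suggest that the margin can absorb it. I have no comparison with zygote injection, and need none, since I am not claiming that this stage is best.

On these results I would confidently call late 2-cell injection a practical supply for our imaging at this locus, and I will run the design as it stands.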